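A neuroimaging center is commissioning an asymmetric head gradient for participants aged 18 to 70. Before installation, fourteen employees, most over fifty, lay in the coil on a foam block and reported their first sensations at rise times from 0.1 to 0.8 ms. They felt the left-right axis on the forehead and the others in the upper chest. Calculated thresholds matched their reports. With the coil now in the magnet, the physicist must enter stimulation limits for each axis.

Such thresholds arise from particular nerves lying at particular places in a changing field. Facial thresholds are especially sensitive: they increase with age and by roughly 20 mT/m per centimeter of footward displacement. Older employees in unverified positions can therefore overstate the left-right limit beyond a 20% margin, even when calculations and the other axes agree.

Measure that axis first in the scanner. Recruit 20–30 people across the intended ages, including young adults. Use the actual RF coil at the deepest practical insertion, and measure glabella offset from isocenter on localizers. Step up to first sensation at several rise times. Repeat 2 and 4 cm footward, because the quoted slope reflects only one coil.

Fit all outcomes, nonresponders included, to logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ and G are zero-to-peak rise time and amplitude, and φₖ includes mean-centered age and offset. Base limits on G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for the youngest, deepest-positioned participants, allowing for the fact that half will feel that amplitude.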